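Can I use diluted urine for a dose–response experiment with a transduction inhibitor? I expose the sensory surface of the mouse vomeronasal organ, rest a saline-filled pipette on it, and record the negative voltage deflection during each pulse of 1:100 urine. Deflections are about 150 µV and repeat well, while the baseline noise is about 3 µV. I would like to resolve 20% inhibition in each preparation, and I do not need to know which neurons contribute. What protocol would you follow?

Your pipette rests on the epithelial surface, so you are recording a field potential, the electrovomeronasogram, which sums the activity of many neurons. Urine suits that measurement because it activates a large share of them.

It is a poor choice when someone needs fractional block within a single voltage-clamped neuron. There it yields only a few picoamperes at −70 mV, and a 20% change is about the size of the noise. Such experiments benefit from finding the rare apical cells that answer 10 nM estradiol disulfate (E1050) with roughly 500 pA. In your recording, a 20% change is 30 µV against 3 µV of noise. You already have enough signal, and a ligand that recruits fewer cells offers no obvious advantage.

I would use the usual protocol.

1. Prepare all stimuli from one urine pool, and keep the solvent concentration equal in every solution.
2. Fix the electrode position and flow, and apply a pulse of saline alone to check for mechanical or solution artifacts.
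3. Repeat urine pulses in vehicle to find an interval that allows full recovery, and measure drift and the coefficient of variation (CV).
4. Pick n pulses per condition so that the approximate standard error, CV × √(2/n), is less than about 0.07.
5. Let each inhibitor concentration equilibrate, then deliver urine containing that same concentration.
6. Measure peaks from the preceding baseline, and calculate inhibition as 1 − V(drug)/V(control) for each preparation.
7. Confirm recovery on washout, then fit inhibition against concentration, treating animals as the independent replicates.

Describe the result as an apparent IC50 for the population response. It will not identify the molecular target, or distinguish partial inhibition of all responding cells from complete inhibition of some.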